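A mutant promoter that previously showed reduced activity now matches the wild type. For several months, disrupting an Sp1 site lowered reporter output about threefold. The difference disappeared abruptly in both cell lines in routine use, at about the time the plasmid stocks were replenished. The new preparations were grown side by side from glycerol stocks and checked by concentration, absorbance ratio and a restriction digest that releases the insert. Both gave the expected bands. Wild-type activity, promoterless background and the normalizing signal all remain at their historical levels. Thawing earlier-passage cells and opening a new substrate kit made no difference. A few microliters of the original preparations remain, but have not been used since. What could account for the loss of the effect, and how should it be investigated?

The new mutant preparation most likely contains wild-type plasmid. The effect vanished in both lines when the stocks changed, and none of your checks could distinguish the constructs, since a few substituted bases leave concentration, purity and insert size unchanged.

Sequence both new preparations across the Sp1 site, along with the original mutant, before doing more transfections. Save some of the original DNA first, because a microliter or less is enough to retransform. The result should separate three possibilities:

- A clean wild-type sequence in the mutant tube means a mix-up, such as sampling the same glycerol stock twice or mislabeling the stock itself. A simple reciprocal swap is unlikely, because your wild type would have dropped.
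- Mixed peaks at the mutated bases mean a contaminated culture or a stock that was never clonal. Wild type would have to dominate to erase a threefold difference, so inspect the trace for a small mutant signal.
- An intact mutation calls for whole-plasmid sequencing, looking for a different backbone, a rearrangement or a second change. If that is clean, suspect preparation quality or concentration, check the uncut DNA on a gel, and prepare both again.

If the mutation creates or destroys a restriction site, a diagnostic digest could give you the answer today. For functional confirmation, transfect old and new preparations of both constructs on one plate, using 50 to 100 ng per well in 96-well format to conserve DNA. Only the old mutant should show the drop. If it also matches wild type, look for a shared change in culture conditions, such as the serum lot.

To recover, retransform the original mutant DNA, pick single colonies, and sequence the preparation you will actually use. Make a new glycerol stock from that clone and retire the suspect one. Should the original DNA fail, streak the old stock and screen colonies, or repeat the mutagenesis. Set aside all mutant data collected since the changeover until the plasmid's identity is established.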